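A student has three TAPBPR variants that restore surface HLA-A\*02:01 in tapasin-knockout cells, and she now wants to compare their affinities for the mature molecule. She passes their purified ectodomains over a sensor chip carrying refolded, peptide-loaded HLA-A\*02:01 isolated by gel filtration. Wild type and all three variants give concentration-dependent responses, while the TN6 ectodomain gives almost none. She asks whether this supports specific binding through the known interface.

The customary approach treats TN6 as the inactive reference, and its weakness appears in cellular rescue assays. There, overexpressed TN6 with its own transmembrane domain and tail still restores surface HLA-A\*02:01, probably by assisting partly folded molecules inside the cell. Making rescue sensitive to TN6 takes an anchor that lets TAPBPR reach the surface.

This student's chip, however, presents MHC-I that has already folded. There is no nascent material to chaperone, and the response reports binding directly. Loss of this binding is precisely the established defect of TN6, so her control is appropriate and her interpretation is sound.

She should proceed with the ordinary analysis. After subtracting the reference channel and buffer injections, she plots equilibrium response R against concentration C and fits R = Rmax × C/(KD + C), using concentrations on both sides of KD. The nearly flat TN6 trace at matched concentrations supports specificity, and the fitted constants rank the variants by affinity. No new construct is required.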